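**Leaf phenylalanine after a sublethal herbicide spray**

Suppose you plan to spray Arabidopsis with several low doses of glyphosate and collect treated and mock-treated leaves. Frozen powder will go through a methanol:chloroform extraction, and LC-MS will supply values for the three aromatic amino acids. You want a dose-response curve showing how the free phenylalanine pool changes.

The usual approach is to partition with water and validate by spiking in phenylalanine, but good spike recovery cannot reveal phenylalanine made during preparation.

**Cause:** Low-dose glyphosate raises arogenate by variable amounts. Without buffer, about half becomes phenylalanine, which can distort the curve. Mock samples aren't automatically exempt.

**Fix:** Use ice and 4 °C spins. Extract 30–40 mg for one hour with 400 µL of 2:1 methanol:chloroform plus 25 µM norvaline, and centrifuge. Partition 175 µL with 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol (pH 10). Vortex, centrifuge, lyophilize 250 µL of upper phase and reconstitute in 100 µL of 80% methanol, 1 mM NaOH. Conversion falls to 1–5%.

Resolve the compounds on zwitterionic HILIC and assign phenylalanine by its standard's retention time, since arogenate generates matching ions after the column.

**Check:** Divide mock and sprayed extracts, giving one portion water and no NaOH. If phenylalanine agrees, the bias is small. If that portion reads higher with tyrosine and tryptophan unchanged, build the curve from alkaline preparations.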